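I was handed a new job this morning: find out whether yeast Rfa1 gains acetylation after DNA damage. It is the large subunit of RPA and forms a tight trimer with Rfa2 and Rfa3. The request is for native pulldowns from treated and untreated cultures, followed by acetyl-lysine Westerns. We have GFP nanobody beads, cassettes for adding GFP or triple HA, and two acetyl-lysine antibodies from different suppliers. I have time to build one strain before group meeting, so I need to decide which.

My first thought was Rfa1-GFP, since the band would be obvious. But what would I say if it came up blank? Either Rfa1 isn't detectably acetylated, or my tag suppressed the acetylation, and I couldn't tell which. The septin Shs1 loses much of its acetyl signal with C-terminal GFP, and apparently with triple HA too, so the smaller cassette is no escape. Healthy growth and an intact trimer wouldn't settle it. Neither would keeping the tag far from likely sites, as a terminus can matter for acetylation elsewhere.

So my one strain leaves Rfa1 untouched and has the tag on a partner. The trimer will bring Rfa1 down for me.

Which partner? Rfa1 is about 70 kDa, and Rfa3-GFP should be around 40, a wider gap than Rfa2-GFP would give. I'll try Rfa3, provided the strain is healthy and recovers plenty of Rfa1.

I'll lyse both cultures natively and pilot the washes. Septins tolerate 300 mM sodium acetate with 0.5% NP-40, but I need to see that all three RPA subunits stay on the beads. Each eluate then gets divided between a silver stain and two blots. The stain will show whether Rfa1 actually runs clear of everything else, which predicted masses can't promise. RFA1 is essential, so I'll identify the band by mass spectrometry instead of deletion.

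I'll use both antibodies because their site preferences differ. The number to compare between treated and untreated cells is acetyl signal at the native Rfa1 band divided by Rfa1 recovered. An empty Rfa3-GFP band goes in my notebook as inconclusive.

I don't know that Rfa1 minds a tag. The warning rests on qualitative evidence from one protein, and tagging Rfa3 might do something too. If anyone later wants tagged Rfa1 mutants on plasmids, I'll first check the tagged wild type's normalized signal against this preparation.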